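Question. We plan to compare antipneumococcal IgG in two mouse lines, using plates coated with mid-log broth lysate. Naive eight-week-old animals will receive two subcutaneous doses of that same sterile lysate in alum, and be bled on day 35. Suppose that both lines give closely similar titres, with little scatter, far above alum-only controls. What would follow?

Model answer. A null result on broth lysate calls to mind carriage experiments, in which biofilm lysate gives stronger signals and can uncover a hidden difference. The probable explanation there is that the host responds to bacteria in one growth state while the plate displays another.

That requires two growth states, and this experiment has one. The mice are never colonized, and the only pneumococcal material they meet is the preparation in the wells. The coating is thus the right one, and we can conclude that the lines make similar IgG responses to this immunization, within the precision of the assay.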